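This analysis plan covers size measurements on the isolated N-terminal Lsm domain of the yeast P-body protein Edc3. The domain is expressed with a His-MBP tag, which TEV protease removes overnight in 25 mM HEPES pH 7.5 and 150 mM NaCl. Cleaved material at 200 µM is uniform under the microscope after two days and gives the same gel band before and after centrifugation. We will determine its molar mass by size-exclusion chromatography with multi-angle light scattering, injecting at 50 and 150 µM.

Samples will be prepared in the standard buffer, with routine clarification and no solubilizing additive.

Full-length Edc3 would need different handling. It forms condensates at submicromolar concentrations that survive salt and glycerol, so centrifugation can remove the protein of interest. Arginine should then be screened and added within about an hour, before aging makes dissolution harder. The present construct stays fully soluble for two days at a concentration above either injection, so there is no condensed phase to recover. Adding arginine would bring no benefit and could weaken any self-association we hope to detect.

After overnight cleavage, the digest will be passed over nickel resin to remove the tag and His-tagged protease. The flow-through will be adjusted to the injection concentrations, spun for ten minutes at about 20,000 × g, and loaded onto a column equilibrated in the same buffer. Molar mass will be calculated from light scattering and refractive index, using a dn/dc of 0.185 mL/g, and compared with the sequence mass. An increase at the higher loading concentration will be taken as evidence of self-association.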